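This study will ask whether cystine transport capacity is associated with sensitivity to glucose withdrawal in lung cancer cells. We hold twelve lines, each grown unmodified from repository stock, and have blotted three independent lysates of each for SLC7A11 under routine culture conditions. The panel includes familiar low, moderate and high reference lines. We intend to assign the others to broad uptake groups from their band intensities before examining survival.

Groups will be assigned from normalised band intensity.

That reading would be unsafe if some lines expressed SLC7A11 from an introduced construct. Added protein tends to yield less uptake than the same amount of endogenous protein, probably because it competes with other transporters for the SLC3A2 needed to reach the membrane. Such lines have to be matched by measured uptake. Every line in this panel is unmodified, however, and among unmodified cancer lines abundance broadly tracks uptake. The blots are therefore adequate for the grouping we need.

The analysis will proceed as follows.

1. We will use exposures in which both the SLC7A11 band and the loading signal lie within the linear detection range. Saturated lanes will be rerun with less lysate.
2. We will subtract local background from each band and divide by the total protein stain for its lane.
3. We will divide each result by that of the moderate reference on the same membrane, so that separate blots can be combined.
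4. We will average the three lysates for each line and report their spread.
5. Each line will join the group of the reference nearest to it on a log scale. Assignments will be fixed before anyone views the survival data, and lines whose replicates straddle a boundary will be marked as borderline.
6. We will calculate survival as viable cells without glucose divided by viable cells in matched complete medium. Groups will be compared with the cell line as the unit of analysis.
7. We will repeat that comparison with borderline lines moved to the neighbouring group.

The report will describe the groups as having low, moderate or high expected uptake, without converting bands into exact transport rates. Because the lines differ in many other respects, any relationship with survival will be presented as an association.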